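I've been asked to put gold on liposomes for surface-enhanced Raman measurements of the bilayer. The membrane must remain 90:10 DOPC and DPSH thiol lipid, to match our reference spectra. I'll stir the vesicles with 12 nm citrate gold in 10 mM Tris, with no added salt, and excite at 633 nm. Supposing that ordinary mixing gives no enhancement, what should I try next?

Most people would suspect that the buffer had salted out the colloid, but this one is dilute enough to keep it stable. That stability makes me think, though, because I'm asking a particle protected by its charge to land on another charged surface. If the signs agree, the force that prevents clumping will also prevent landing.

DPSH has a phosphate, so my vesicles will be anionic, as the gold is. Enhancement needs metal very near the lipid. I could easily decide that the particles were too small to enhance, when they had never reached the membrane.

I can't rely on thiols alone, then, and must turn the vesicles positive first. Cationic lipid is ruled out, which leaves temporary acidification. I'll titrate the liposomes (9 mg/mL) with 1 M HCl to a positive zeta potential, perhaps near pH 2. The acid goes into the liposomes only, since gold acidified alone aggregates. I'll add four 50 µL portions, three minutes apart, to 440 µL of colloid, stir for two hours, and dialyze overnight against cold Tris. Before returning to the spectrometer, I'll check the pH and look for a larger Z-average with no separate gold peak.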